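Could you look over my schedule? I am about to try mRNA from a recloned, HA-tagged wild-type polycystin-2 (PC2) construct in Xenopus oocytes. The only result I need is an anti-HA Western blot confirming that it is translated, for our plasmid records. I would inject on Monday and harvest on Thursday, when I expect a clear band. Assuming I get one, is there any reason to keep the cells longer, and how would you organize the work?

Thursday is fine. Incubation time becomes a problem with wild-type PC2 when you want to measure its current, which is undetectable in oocytes on days 3–5 and takes about a week to appear. That kind of experiment calls for 90 ng of mRNA, recording on day 7, and both water-injected and dominant-negative controls. Your records need only evidence of translation, and a clear band supplies that whether or not any current is flowing yet.

I would organize the week like this.

1. On Monday, inject healthy oocytes with your mRNA. A reasonable amount is 90 ng each, given as 50 nL at 1.8 µg/µL. Add a few spares, and inject some cells from the same batch with water.
2. Culture both groups together, for instance in ND96 with antibiotic at 16–18 °C with gentle shaking. Remove any that deteriorate.
3. On Thursday, collect equal numbers of healthy cells from each group. Homogenize them on ice in your usual detergent buffer for membrane proteins, with protease inhibitors.
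4. Spin down the yolk and debris, and take the cleared extract while avoiding the floating lipid.
5. Add sample buffer and run equal oocyte equivalents by SDS–PAGE beside a size marker. Include a known HA-tagged protein as a positive control if you have one.
6. Transfer, block, probe with anti-HA and develop as you normally do.
7. Look for a band at the size predicted for tagged PC2 that is missing from the water-injected lane. That comparison separates your product from oocyte proteins that bind the antibody.

Word the record as confirmation of translation, because a whole-cell blot does not measure surface delivery or conduction. Harvest on day 3 as planned, and take a clear, specific band as your answer.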